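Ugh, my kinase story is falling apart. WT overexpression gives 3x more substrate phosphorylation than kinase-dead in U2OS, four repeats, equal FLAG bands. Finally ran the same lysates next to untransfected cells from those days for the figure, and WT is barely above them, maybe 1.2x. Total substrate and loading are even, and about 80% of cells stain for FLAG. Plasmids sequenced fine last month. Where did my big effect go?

Most likely, your big effect is the kinase-dead pushing phosphorylation down. With untransfected set to 1, WT is 1.2 and kinase-dead is about 0.4. The threefold difference is real, but most of it is a decrease. There are three explanations to consider, likeliest first:

1. The kinase-dead is dominant negative, competing with endogenous kinase for substrate, activator or scaffold. WT adds little because the endogenous enzyme already does the job, or its activator is limiting. Removing the endogenous kinase should open up the window.
2. Transfection itself lowers phosphorylation, and WT restores it. In that case kinase-dead is inert, your original interpretation stands, and untransfected cells are simply the wrong baseline. Use empty vector instead.
3. Excess kinase protein, active or not, disrupts the pathway by soaking up partners, and WT's activity masks that. Expressing both closer to endogenous levels should reduce this.

The quickest test is one blot with untransfected, empty vector, WT and kinase-dead, using three doses of each kinase plasmid over about a tenfold range and keeping total DNA constant. If empty vector sits near 1 and kinase-dead falls with dose, the mutant is interfering. If empty vector sits near 0.4, it's the transfection. If WT does better at low doses than high ones, suspect the third explanation. Probe with an antibody against the kinase itself too, since FLAG can't tell you how far above endogenous you are.

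For the paper, I'd deplete the endogenous kinase with two independent siRNAs for 48 to 72 hours, or by CRISPR, then rescue with resistant WT or kinase-dead. A drop that only WT rescues is stronger evidence than overexpression. If depletion does nothing, the mutant may also be blocking a paralogue, so try depleting both. If the site is already near saturation, serum starvation or a submaximal stimulus may reveal a WT increase.

Your story may well survive. For now, replot all four repeats against untransfected and hold off saying that WT increases phosphorylation threefold.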